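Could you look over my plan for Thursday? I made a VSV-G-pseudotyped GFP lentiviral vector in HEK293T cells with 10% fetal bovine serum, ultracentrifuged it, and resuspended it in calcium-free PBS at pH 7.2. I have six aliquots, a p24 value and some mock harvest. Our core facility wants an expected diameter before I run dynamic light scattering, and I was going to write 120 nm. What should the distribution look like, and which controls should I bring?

Write down a main peak near 400-500 nm, with some free virions, and bring serum for a titration. Your 120 nm describes one particle. Purification removes the serum proteins that keep these vectors apart, so they can cluster despite their negative charge, even without calcium.

Measure vector, PBS and identically processed mock at fixed attenuation and position, comparing correlation curves as well as histograms. Filter only the buffer.

Next, add 0, 1 and 10% serum at several vector dilutions, counting carried-over serum and staying below pH 7.4. For each, calculate R, the large peak's intensity divided by the free-virus peak's intensity. Expect R to drop as serum per virion rises, with signal shifting toward 60-100 nm.

Serum's own scattering also lowers R, so pass spare portions through a 0.2 µm filter. Dispersed vector keeps its signal, whereas clustered vector loses its large peak and perhaps half its p24. Before calling that peak debris, see whether anti-VSV-G antibody and magnetic beads remove it.

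These sizes come from one laboratory, so let your titration decide.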